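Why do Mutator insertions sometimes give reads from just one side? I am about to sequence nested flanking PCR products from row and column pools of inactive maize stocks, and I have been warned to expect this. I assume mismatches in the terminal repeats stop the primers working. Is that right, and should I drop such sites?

Keep them provisionally, calling from either end wherever exactly one row and one column, sampled from opposite leaves, share a site. About a quarter of sites are one-ended. Counts vary several hundredfold among insertions but usually under twofold between an insertion's two positive pools, so skip the abundance filter too. Your explanation is close to the best guess, that repeat variants and flanking sequence alter amplification, but failed alignment could also remove an end. Check about 20 one-ended or weak calls by locus-specific PCR in several siblings each, and retain that class if it confirms about as well as 20 strong calls.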